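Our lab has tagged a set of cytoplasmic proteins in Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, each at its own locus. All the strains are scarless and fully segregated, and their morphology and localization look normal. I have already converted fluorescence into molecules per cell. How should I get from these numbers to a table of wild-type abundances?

Multiply each count by two and label the results as estimates. This follows from wild-type copies = tagged copies/r, where r, the fraction left after tagging, is around 0.5 for your system. Copying the counts straight across would probably understate abundance, because even scarless fusions tend to be scarcer, while their broad ranking still looks right. Whether halving holds throughout the proteome is unknown. Check several unrelated proteins against wild type by whole-cell mass spectrometry, and keep a common multiplier only if their ratios agree.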